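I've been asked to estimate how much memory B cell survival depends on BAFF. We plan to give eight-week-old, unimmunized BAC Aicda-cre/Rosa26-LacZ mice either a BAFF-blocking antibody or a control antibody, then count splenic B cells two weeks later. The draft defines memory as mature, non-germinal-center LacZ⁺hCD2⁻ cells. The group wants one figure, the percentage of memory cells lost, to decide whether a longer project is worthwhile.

That figure depends on what is in the memory gate. Naive B cells need BAFF, so if many of them carry LacZ, their disappearance would look like a loss of memory.

The risk is real in this cross. In young, unimmunized animals, the label is about as common in splenic transitional T2 cells as in mature B cells. Those early-labeled cells probably feed the naive pool, though responses to commensal or self antigens could also account for many labeled mature cells. Either way, LacZ by itself doesn't certify memory.

First, before any dosing, I'll check our colony, since laboratories don't all see the same thing. I need about three untreated mice of this genotype at the planned harvest age, plus a Cre-negative littermate to place the gate. I'll measure labeling in germinal center cells, in CD93⁺ T2 cells (b), and in mature hCD2⁻ cells outside the germinal center gate (f). The ratio b/f is only an untested approximation of the developmental contribution, so I won't use it to correct the depletion figure.

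Second, if T2 labeling is appreciable, I'll try a narrower definition within the draft gate. Cells will qualify by expressing IgG or IgA. IgM⁺ cells will qualify only if they are outside the marginal zone gate and bear CD73, CD80 or PD-L2. I'll apply the same gates to both groups and compare absolute numbers.

Third, I can compare JH4 intron mutations per base in those cells with unlabeled and LacZ⁺hCD2⁺ cells. An excess over unlabeled cells would support enrichment without demonstrating purity, as even hCD2⁺ cells can be largely unmutated.

The draft definition stays if our T2 cells are essentially unlabeled and germinal centers label well. If T2 labeling comes close to mature labeling, I'll give up some true memory cells and calculate the percentage lost from the marker-supported subsets.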